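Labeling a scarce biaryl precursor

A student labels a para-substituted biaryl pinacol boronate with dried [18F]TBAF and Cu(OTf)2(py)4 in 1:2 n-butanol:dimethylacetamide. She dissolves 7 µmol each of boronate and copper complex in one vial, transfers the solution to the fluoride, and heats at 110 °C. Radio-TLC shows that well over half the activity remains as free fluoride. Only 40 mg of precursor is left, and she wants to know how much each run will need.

Low conversions like this can arise when copper meets the boronate before it has had time with fluoride. Before spending more precursor, stir the dried [18F]TBAF in n-butanol with only the copper solution for 5 minutes at room temperature. Then add the separately dissolved boronate and heat as before. At low loading this can roughly double conversion, possibly because a copper–fluoride complex forms first. The mechanism is unproven and the evidence is thin, so compare replicate runs in both orders before deciding how much precursor the reaction needs.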